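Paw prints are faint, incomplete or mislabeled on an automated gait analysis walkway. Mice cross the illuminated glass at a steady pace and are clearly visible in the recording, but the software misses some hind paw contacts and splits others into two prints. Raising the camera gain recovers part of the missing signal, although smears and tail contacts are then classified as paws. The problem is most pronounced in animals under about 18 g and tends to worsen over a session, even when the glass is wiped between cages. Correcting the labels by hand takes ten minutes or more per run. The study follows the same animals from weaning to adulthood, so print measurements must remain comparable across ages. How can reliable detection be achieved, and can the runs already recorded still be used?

Light mice probably press too weakly to clear the detection threshold, while accumulating residue erodes contrast. Clean with streak-free glass cleaner between animals, dry completely and refresh the background image. If fading persists, check for illumination drift and dry paws.

Darken the room, keep gain moderate and lower the threshold using your lightest mice, checking that adults don't saturate. Then lock the settings. If you moisten paws on damp paper, do so at every age.

Existing runs are partly usable. Reprocess them with one threshold, where the software allows, and validate against a blinded, hand-corrected subset. Stride length and base of support should survive, but exclude cycles with missing contacts. Area, intensity and stance time aren't comparable across gains, so compare these within matching settings and age, adjusting for weight and speed.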